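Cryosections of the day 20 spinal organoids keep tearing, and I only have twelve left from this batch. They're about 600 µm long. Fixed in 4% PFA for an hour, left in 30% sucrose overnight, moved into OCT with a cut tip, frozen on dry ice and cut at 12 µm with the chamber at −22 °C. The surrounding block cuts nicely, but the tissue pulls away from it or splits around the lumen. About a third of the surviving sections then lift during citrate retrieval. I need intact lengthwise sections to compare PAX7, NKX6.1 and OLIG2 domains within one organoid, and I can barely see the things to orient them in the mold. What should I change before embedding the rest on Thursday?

Your best bet is better OCT infiltration. Sucrose carried over in the tip leaves a weak layer around the tissue, which then pulls away. Try these changes on two organoids before committing the other ten.

1. Confirm that they have sunk in sucrose, then give them 1 to 2 hours in 1:1 OCT and 30% sucrose, followed by 30 minutes in OCT. Move them into fresh OCT with minimal carryover.
2. For visibility, tint them briefly with dilute trypan blue before infiltration, checking for red and far-red background in the trial. Lay each flat on the bottom of its own mold under a dissecting scope, and mark the long axis.
3. Freeze in isopentane chilled with dry ice, since faster freezing limits ice damage around the lumen.
4. Equilibrate the block for 30 minutes and cut at 16 µm and about −18 °C with a fresh blade. Collect serially, as few sections will span the lumen.
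5. Use Superfrost Plus slides and dry them for at least 2 hours. Compare no retrieval with citrate at 70 °C for 20 minutes, since boiling encourages lifting.

If the trial still tears, embed the rest in 7.5% gelatin with 10 to 15% sucrose, infiltrating at 37 °C. Costain all three markers if antibody hosts or isotypes allow, and otherwise use adjacent sections.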